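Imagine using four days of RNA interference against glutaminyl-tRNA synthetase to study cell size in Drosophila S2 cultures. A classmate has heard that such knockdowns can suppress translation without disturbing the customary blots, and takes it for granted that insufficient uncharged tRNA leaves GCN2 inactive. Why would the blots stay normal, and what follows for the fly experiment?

**1. What actually happens?** In U2OS cells, sustained knockdown lowers measured synthesis by about 70% while phospho-eIF2α and REDD1 appear normal. Fly cells might share this behavior.

**2. Is the classmate's explanation established?** No, it is a plausible hypothesis. REDD1 turnover could also adapt, or reduced label uptake could inflate the apparent deficit.

**3. What should you do?** Pulse-label knockdown and control cultures with [³⁵S]methionine/cysteine on day four, comparing background-corrected incorporation into protein. If it falls, test whether equally deep, equally prolonged inhibition, for instance with cycloheximide, reproduces any size change.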